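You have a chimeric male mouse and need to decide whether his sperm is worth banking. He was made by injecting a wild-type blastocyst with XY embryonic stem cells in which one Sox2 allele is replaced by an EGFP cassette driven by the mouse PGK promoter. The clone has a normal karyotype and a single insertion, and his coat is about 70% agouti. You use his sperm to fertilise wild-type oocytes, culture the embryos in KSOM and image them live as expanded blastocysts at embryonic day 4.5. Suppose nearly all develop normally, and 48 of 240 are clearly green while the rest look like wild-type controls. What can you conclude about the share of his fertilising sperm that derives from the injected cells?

There are 48 green embryos among 240, which is 20%. The injected cells carry the cassette on one copy of an autosome, so only half of their sperm should inherit it, while host-derived sperm never will. The straightforward reading is to double the green fraction, giving 40%. The coat adds little, since skin and germline can be colonised to quite different degrees.

If that estimate proved wrong despite good imaging, I would first suspect that some carriers had stayed dark. A paternal allele has to be switched on after fertilisation, and Sox2 expression becomes concentrated in the inner cell mass. But this cassette has its own broadly active promoter, and by day 4.5 the embryonic genome has been working for about three days. Although Pgk1 is X-linked, its promoter should not bring paternal X inactivation with it to an autosome. The clear separation between green and control-like embryos also argues against marginal expression, though it cannot exclude complete silencing in a few. I think a large undercount is unlikely.

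Could carriers have been lost before scoring? Each has an intact maternal Sox2 allele, which should suffice at this stage, and nearly all the embryos developed normally. Nor do I expect carrier sperm to compete badly with their noncarrier siblings, because spermatids share products through cytoplasmic bridges. Any general handicap of the injected lineage is already included in a figure that describes fertilising sperm.

The opposite error would be green embryos without the gene. However, a sperm brings far too little protein to light up a blastocyst days later, and the oocytes are wild type. The single insertion and normal karyotype give me no reason to doubt ordinary segregation. That leaves sampling error, with a 95% interval of roughly 15 to 25% green.

I conclude that about 40% of his fertilising sperm derives from the injected cells, plausibly 30 to 50%, with about one fertilising sperm in five carrying the targeted allele. I am fairly confident of this under these IVF conditions, and I would bank his sperm without further testing.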